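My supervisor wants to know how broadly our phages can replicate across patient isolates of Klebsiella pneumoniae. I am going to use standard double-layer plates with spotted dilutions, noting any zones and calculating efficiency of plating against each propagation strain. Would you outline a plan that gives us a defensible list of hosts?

Plate as intended, then take every combination producing an opaque zone without plaques into broth. Usually nothing amplifies, but some K. pneumoniae isolates do raise the titre, and plating would exclude them.

Use log-phase LB cultures, a multiplicity of 0.1, and 24 hours of shaking at 37 °C. Titrate input and cell-free output on the propagation strain. Control with phage alone, isolate alone and infected propagation strain. What multiplies remains uncertain: it may be the main stock, a minority variant or a prophage. Present rises that repeat beyond titration error as broth amplification, beside your plating efficiencies.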